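A marine ecologist would naturally assume that waters sampled by commercial ships warm along with their region. They can instead show cooling, even after adjustment for latitude and season, possibly because routes migrate across temperature gradients. An overall adjustment can leave a shifting sample disguised as a trend.

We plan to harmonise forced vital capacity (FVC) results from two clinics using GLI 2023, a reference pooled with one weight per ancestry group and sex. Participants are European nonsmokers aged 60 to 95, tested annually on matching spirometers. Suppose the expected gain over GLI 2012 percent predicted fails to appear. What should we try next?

The reference, like the voyages, samples different parts of its population along its length, which bends trends toward whichever part gains ground. Read age for year, and large-volume Europeans for the increasingly visited waters. Their dominance in the oldest data probably raises late-life predictions, so a correct conversion could be discarded as faulty.

Constant weights can let composition shape a pooled curve, and earlier group curves do not bound it. At average height, GLI 2023 FVC exceeds the European prediction after about 78 in women and 91 in men, lowering percent predicted.

1. Evaluate both equations by sex, age and height. Taller people cross earlier.
2. Split participants at their crossover, expecting gains before it and losses afterwards.
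3. Reanalyse with GLI 2012 Other, which preserves the groups' age trajectory, and report it alongside GLI 2023 if conclusions differ.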